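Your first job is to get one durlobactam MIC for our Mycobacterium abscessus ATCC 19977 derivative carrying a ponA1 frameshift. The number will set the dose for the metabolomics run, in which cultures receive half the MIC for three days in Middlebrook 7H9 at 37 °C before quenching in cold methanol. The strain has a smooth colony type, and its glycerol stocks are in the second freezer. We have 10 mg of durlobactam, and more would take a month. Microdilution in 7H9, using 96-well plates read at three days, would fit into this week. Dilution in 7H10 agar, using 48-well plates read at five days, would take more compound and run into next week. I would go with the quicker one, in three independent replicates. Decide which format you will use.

The number has to predict what happens over three days in 7H9 at 37 °C, and microdilution reproduces that medium, duration and temperature. So we would need a good reason to prefer agar.

Clumping could be one, because it makes broth endpoints hard to read, but our strain is smooth and should disperse well. The ponA1 frameshift could slow growth, but we have no evidence that it does, and the ordinary drug-free wells will show whether day three is readable. Durlobactam may lose activity in warm medium, yet our metabolomics cultures would experience similar decay. Five days in agar would add a different exposure history and could give a reproducible number that suits our experiment less well.

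Supply also favours broth. Assuming a top concentration of 256 µg/mL, twofold steps and 100 µL wells, three series contain about 0.15 mg, leaving nearly all our compound even after pipetting losses.

Where could a perfectly good MIC still give us the wrong dose? We would be assuming that it carries over from a dilute inoculum to cultures dense enough for metabolite extraction. Drugs acting on cell wall synthesis can look weaker at high density, so half the MIC might do less than we intend. Agar would not address that, and we have not been given the starting density for the run, but a few spare wells will reveal whether it matters.

We will use microdilution in 7H9 this week, in three independent replicates read at three days, and I am confident that it is the right format. On the same plates, we will add a dilution series at the planned metabolomics starting density, so that we can see what half the MIC does to those cells before committing the remaining drug.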